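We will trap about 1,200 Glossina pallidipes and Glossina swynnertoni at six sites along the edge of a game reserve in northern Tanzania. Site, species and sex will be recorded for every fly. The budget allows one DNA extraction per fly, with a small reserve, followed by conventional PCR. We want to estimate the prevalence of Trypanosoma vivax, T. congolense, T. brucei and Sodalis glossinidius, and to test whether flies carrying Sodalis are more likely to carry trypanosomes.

We will extract the head with its proboscis and exclude the abdomen. Whole flies would overstate infection, because swallowed trypanosome DNA reportedly remains detectable for up to eight days in abdomens but only 24 hours in heads. The fraction positive from residue is roughly q × w / f, where q is the fraction of meals containing parasites, w is the detection window and f is the feeding interval. Assuming 3% infected meals and feeding every three days, that is up to 8% of abdomens against 1% of heads.

Each extract will be screened for all four organisms. The head includes foregut and salivary ducts, and yields Sodalis as well as all three trypanosomes. T. brucei can appear in several percent of heads, far more than gland dissection would suggest.

1. We will collect flies into 95% ethanol and estimate age from wing fray.
2. We will remove each head and proboscis with a fresh blade, storing the body separately.
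3. We will freeze the tube in liquid nitrogen, crush the head, purify DNA on a column and elute in about 60 µL.
4. We will run ITS1 PCR for trypanosomes and chromosomal haemolysin gene PCR for Sodalis.
5. We will check negatives with a tsetse PCR, sequence representative positives and test apparent Sodalis absence by qPCR.
6. We will fit a logistic regression for each trypanosome species on Sodalis status, sex, age and a combined site-and-fly-species factor, since pooling populations can create false associations. Interactions will be added only where positives are plentiful.

The clearance times are preliminary, so spare funds will go to paired abdomens, recognising that abdomen-only positives may be residue or immature infections. We will report head positivity as a proxy for infection. It misses midgut-only infections, can reflect the past day's meal and does not prove transmissibility. Its sensitivity against dissection is unknown.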